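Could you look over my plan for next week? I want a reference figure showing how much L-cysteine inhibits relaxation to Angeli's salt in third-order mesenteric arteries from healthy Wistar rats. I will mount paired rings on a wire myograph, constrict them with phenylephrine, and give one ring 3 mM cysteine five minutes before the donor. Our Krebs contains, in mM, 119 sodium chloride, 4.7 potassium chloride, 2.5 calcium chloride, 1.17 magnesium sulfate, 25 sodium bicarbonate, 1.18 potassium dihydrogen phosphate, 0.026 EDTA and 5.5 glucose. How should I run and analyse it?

Your protocol is right as it stands. The thing to check in this experiment is whether the buffer has a metal chelator. In Krebs without one, 3 mM cysteine fails to inhibit Angeli's salt in healthy rat mesenteric arteries, even though the salt is a known nitroxyl (HNO) donor. Your recipe already lists 0.026 mM EDTA, the conventional 26 µM, and cysteine does inhibit this response when EDTA is present.

1. Make up your usual Krebs, warm it to 37 °C and gas it with 95% oxygen and 5% carbon dioxide. Use it for every bath and wash.
2. Mount neighbouring rings from each rat, then equilibrate them, normalise them and check their viability as you normally do.
3. Assign one ring of each pair to cysteine and the other to vehicle.
4. Constrict both with phenylephrine to a similar, stable, submaximal tone. Time the 3 mM cysteine or vehicle so that it goes in five minutes before the first dose of donor.
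5. Keep the Angeli's salt stock on ice in dilute sodium hydroxide, because it decomposes within minutes at bath pH. Add it cumulatively, over a range wide enough to define the plateau in both rings.
6. Express relaxation as a percentage of the phenylephrine tone, and fit each curve for its maximum and its pEC50, the negative logarithm of the molar concentration giving half that maximum.
7. Compare both values between paired rings, using the rat as the unit of replication.

Either a lower pEC50 or a smaller maximum counts as inhibition. Reading only the top dose could mislead you, since a curve can move to the right and still reach the same plateau.

Go ahead with your existing recipe, and show both complete curves in the figure.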